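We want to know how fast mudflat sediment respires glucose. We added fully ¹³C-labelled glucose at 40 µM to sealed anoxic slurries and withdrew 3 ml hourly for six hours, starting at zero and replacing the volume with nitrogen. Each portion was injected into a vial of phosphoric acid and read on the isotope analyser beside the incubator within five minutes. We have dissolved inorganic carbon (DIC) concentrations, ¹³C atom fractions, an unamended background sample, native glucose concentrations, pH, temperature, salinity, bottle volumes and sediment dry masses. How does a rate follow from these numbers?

Each portion was acidified at once and read within five minutes, so it records the bottle at the moment of withdrawal. Trouble arises when vials wait, because cells can survive even mercuric chloride and keep respiring leftover label. Stored vials therefore need checking against substrate loss in paired frozen aliquots. Here there was no storage period, and the ordinary calculation applies.

1. Start with what respiration does. It moves ¹³C from glucose into a DIC pool that already contains about 1.1% ¹³C. The excess due to the label is E = [DIC] × (x − x₀), where x is the sample's atom fraction and x₀ is that of the unamended background.

2. Convert concentration to amount. If the bottle holds water volume V just before a withdrawal, that water contains E × V of excess ¹³C.

3. Add the gas. Some CO₂ has entered the headspace, whose volume H grows with each withdrawal. Calculate its excess ¹³C concentration, G, from E using carbonate equilibria and CO₂ solubility at the recorded pH, temperature and salinity. The headspace holds G × H.

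4. Restore what sampling removed. Each earlier withdrawal carried off its own E multiplied by its water volume. Calling their sum W, cumulative production is M = E × V + G × H + W.

5. Regress M against time for each bottle. Steady respiration gives a straight line with slope b, starting near zero. If the curve flattens as glucose runs out, fit the early linear part.

6. Allow for native glucose. Cells use both forms, so divide b by the labelled fraction, f = added glucose / (added + native glucose).

7. Divide by sediment dry mass, m, to remove the effect of slurry dilution.

The rate is b / (f × m), in glucose carbon respired per gram per hour. Divide by six for glucose equivalents, and report the mean and spread across bottles.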